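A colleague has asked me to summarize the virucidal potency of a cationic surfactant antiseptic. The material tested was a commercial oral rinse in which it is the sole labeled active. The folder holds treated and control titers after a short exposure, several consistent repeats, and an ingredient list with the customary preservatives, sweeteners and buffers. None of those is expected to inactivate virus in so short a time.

An ingredient can be harmless to virus and still obstruct the antiseptic. Benzoate does this to cetylpyridinium chloride, so a rinse may greatly understate its active, however consistent the repeats. That evidence is narrow and in vitro, which means I must check this pairing directly.

I will look for aromatic or hydrophobic anions and compare their molarity with the surfactant's, using mM = 10,000 × percent (w/v) / molecular weight. The essential experiment then sets the rinse against the pure active, the active with each suspect restored, and ideally the vehicle. Concentration, pH, soil and timing stay fixed.

After stopping exposure promptly and checking recovery and cytotoxicity, I will take log10(control titer / treated titer) from identically handled samples. An additive that lowers this beyond ordinary scatter is an antagonist. Two results at the detection limit call for a milder exposure. Finally, I will check that the reassembled mixture behaves like the rinse.

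With only this folder, my summary can speak for the formulation alone.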